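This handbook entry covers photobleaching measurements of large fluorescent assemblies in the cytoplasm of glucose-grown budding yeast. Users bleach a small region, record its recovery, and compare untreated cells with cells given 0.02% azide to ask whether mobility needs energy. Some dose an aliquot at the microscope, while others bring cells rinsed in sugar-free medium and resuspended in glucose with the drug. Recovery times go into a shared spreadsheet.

1. Fix one delivery protocol per project and record it beside every result. Dose alone is an inadequate label, because direct addition slows macromolecules much more than dosing after a sugar-free wash.
2. Before switching protocols or combining entries, run both on one split culture. Particle tracking suggests about twice the fractional slowing with direct addition, but the evidence is narrow, so check the size for your assembly.
3. For washed samples, use about five washes with one- to two-minute spins, then 30 minutes in 2% glucose with 0.02% azide. This approximates starvation's ATP drop.
4. Include untreated, starved and washed-then-refed cells at the same medium pH to expose handling effects.
5. Measure ATP, cytosolic pH and volume. Direct addition acidifies cells more, which may explain its stronger effect.
6. Keep bleach geometry constant. For diffusion-limited recovery, calculate slowing as 1 − half-time(untreated)/half-time(treated), since half-time varies inversely with diffusion.
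7. Match acidification with sorbate and shrinkage with NaCl before crediting ATP, because either can slow particles with little ATP loss.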